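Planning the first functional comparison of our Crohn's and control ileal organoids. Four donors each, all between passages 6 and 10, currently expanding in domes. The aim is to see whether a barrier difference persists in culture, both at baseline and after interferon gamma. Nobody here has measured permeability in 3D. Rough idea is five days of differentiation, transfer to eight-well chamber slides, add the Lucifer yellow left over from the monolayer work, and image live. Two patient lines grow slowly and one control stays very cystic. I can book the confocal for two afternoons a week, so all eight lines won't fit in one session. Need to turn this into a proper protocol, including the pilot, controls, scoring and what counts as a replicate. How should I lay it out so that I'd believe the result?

First check which way Lucifer yellow reads. Differentiated basal-out jejunal organoids can pump it into the lumen, probably through apical BCRP, so intact lumens brighten and opening junctions dims them. This varies between labs and may not hold in your ileal lines.

Expand the slow lines now, while piloting on one patient line and the cystic control. Follow loading for 90 minutes, then apply EGTA with dye present. If lumens outshine the gel and then dim, score retention or switch to 4 kDa FITC-dextran, which can miss small defects. Try interferon gamma at 1, 10 and 50 ng/ml for 24 and 48 hours, choosing a condition that increases leak without appreciable death by propidium iodide.

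Treat the donor as your replicate, and balance every session with two Crohn's and two control lines, rotating pairings. Three independent passages per line takes six afternoons. Four donors per group will only reveal large differences.

- Seed small domes directly into chamber slides and differentiate there, since late transfer causes leaks.
- Give each line duplicate vehicle and interferon wells, a dye-free well and a positive control (2 mM EGTA in calcium-free buffer).
- Select 15 to 20 organoids per well in brightfield within a preset size range. Record diameter and morphology, since large cysts fill more slowly.
- Start with 100 µM Lucifer yellow. Image before addition and at 30 and 60 minutes, at 37°C with fixed settings, leaving dye in.
- Score blinded, subtracting pre-dye values. If healthy lumens exclude dye, divide luminal by adjacent gel intensity. If they accumulate it, wash after loading and follow the fraction retained over 90 minutes, confirming release with EGTA. Count lumens that never load separately, since they could be leaky or pumping weakly.

Fix the readout, exclusions and required EGTA separation after the pilot. Average by well, passage and then donor, comparing baseline and interferon response between groups. I'd believe a difference that repeats across passages, survives dropping any one donor, and isn't explained by size, differentiation (check KRT20 or ALPI) or pumping (check with the BCRP inhibitor Ko143).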